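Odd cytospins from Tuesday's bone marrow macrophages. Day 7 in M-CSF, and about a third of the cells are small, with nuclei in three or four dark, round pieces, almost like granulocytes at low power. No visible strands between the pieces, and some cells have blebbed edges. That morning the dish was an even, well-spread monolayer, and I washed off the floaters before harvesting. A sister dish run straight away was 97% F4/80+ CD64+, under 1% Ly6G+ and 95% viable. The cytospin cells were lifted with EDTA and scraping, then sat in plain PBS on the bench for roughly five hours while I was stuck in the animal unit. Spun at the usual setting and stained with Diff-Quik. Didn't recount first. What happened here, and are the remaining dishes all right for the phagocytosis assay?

Those are almost certainly macrophages that became apoptotic during the five hours in PBS, and your remaining dishes should be fine for the phagocytosis assay. Shrinkage, blebbing and dark, round, separate nuclear fragments are the classic appearance, whereas neutrophil lobes are joined by chromatin strands. Your sister dish, at 95% viable and under 1% Ly6G+, effectively excludes both granulocytes and an unhealthy culture. Scraping probably injured some cells, and hours without glucose, serum or M-CSF did the rest.

Have a look at the remaining dishes, and if they are still well spread with few floaters, feed them with fresh M-CSF medium and carry on. Discard anything left from Tuesday's suspension and don't score those slides. There's no need for a separate apoptosis experiment, but if you want replacement cytospins, spin some within 30 minutes of the next harvest.

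To lift the cells, use cold calcium- and magnesium-free PBS with 2 to 5 mM EDTA for 10 to 15 minutes, then pipette them off, scraping gently only if necessary. Collect into complete medium, keep them on ice and count just before use. If freshly lifted cells are under about 90% viable, try Accutase, and grow future batches on non-treated Petri dishes, which release them more easily. Early apoptotic cells still exclude trypan blue, so a good count alone won't clear a suspension that has been left standing. If you might be called away, leave the cells attached in the incubator until you're back.

For the assay, replate at about 50,000 cells per well in a 96-well plate, or 200,000 in a 24-well plate, and rest them overnight with M-CSF. Rinse before adding targets, since macrophages eat dead neighbours, which can alter uptake. Include a control on ice or with cytochalasin D to distinguish binding from ingestion, and keep culture age consistent between repeats.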